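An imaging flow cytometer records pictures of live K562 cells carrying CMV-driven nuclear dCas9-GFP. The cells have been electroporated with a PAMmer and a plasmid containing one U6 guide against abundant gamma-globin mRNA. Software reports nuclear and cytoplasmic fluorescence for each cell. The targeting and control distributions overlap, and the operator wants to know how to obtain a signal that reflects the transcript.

Let D be the amount of dCas9 and G the available guide. Each targeting complex needs both, so the loaded fraction cannot exceed min(1, G/D). The unloaded remainder still fluoresces, collecting in nucleoli or leaking out as background. When G is far below D, neither abundant RNA nor recording more cells restores contrast. Therefore, raise G with three to six complete U6-spacer-scaffold-terminator cassettes on one plasmid, and lower D with an inducible promoter where possible. Because shortage is inferred, check that the cytoplasmic-to-nuclear ratio rises with cassette number above copy-matched non-targeting controls.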